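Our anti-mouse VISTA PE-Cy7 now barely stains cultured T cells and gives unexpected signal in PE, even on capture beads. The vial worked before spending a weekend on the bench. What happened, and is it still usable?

The PE-Cy7 tandem has almost certainly degraded from light and warmth, and I'd replace the vial. Normally PE passes its energy to Cy7. Once Cy7 is damaged, that transfer fails, so you lose far-red signal and gain PE emission. Seeing it on capture beads places the problem in the reagent.

To confirm, run beads stained with this vial at your old settings and compare the uncompensated PE to PE-Cy7 ratio with a file from before that weekend. A large increase settles it. If other PE-Cy7 conjugates also look dim, run cytometer QC and check the filters.

The antibody probably still binds, but compensation cannot restore the lost sensitivity, and the leakage can create false PE positives. Recheck any data collected since the weekend in both channels. If you must stain before a replacement arrives, borrow another conjugate or use unlabeled anti-VISTA with a fluorescent secondary before adding your other antibodies.

Titrate the new vial and make fresh compensation controls with it, since tandem spillover varies between lots. Keep it dark at 2 to 8 °C, never freeze it, and wash out fixative promptly. If your panel allows, plain PE or APC is sturdier. Include fresh splenic CD11b+ cells as a positive control, because VISTA can be low on cultured T cells even with a good antibody.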